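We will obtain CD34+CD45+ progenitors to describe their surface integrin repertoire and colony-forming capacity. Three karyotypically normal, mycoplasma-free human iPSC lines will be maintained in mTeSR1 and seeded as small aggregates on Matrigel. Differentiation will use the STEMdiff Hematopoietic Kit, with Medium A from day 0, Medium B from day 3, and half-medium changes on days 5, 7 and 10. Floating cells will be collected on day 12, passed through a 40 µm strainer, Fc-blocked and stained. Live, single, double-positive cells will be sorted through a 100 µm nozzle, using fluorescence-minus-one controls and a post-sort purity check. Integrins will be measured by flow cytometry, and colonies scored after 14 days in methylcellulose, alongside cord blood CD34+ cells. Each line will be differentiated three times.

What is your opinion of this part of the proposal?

My first question is whether the harvest can feed both assays. As a rough estimate, a well of this differentiation gives a hundred thousand or more floating cells by day 12, with a substantial minority positive for both markers. Even after losing half during sorting, a few wells should give tens of thousands of progenitors. Colony assays need roughly a few thousand per dish, and flow cytometry needs around ten thousand per panel, so supply looks adequate at an ordinary scale.

I then consider whether the medium runs out or the timing misses the population. Half changes every two or three days suit this kit and retain most of the emerging floating cells. Day 12 is an appropriate harvest, when CD45 has appeared and many cells still carry CD34. Some progenitors will remain attached, and these could differ in their integrins, but the proposal clearly defines its material as the floating fraction.

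Could handling alter the surface being measured? Collecting floating cells avoids proteases that might clip integrins. Cells roughly 10 µm across pass easily through the strainer and a 100 µm nozzle, which gives a gentle sort. Buffer cations can affect integrin conformation, but that matters mainly for activation or adhesion measurements, and the aim here is surface expression. Fc blocking, viability gating and fluorescence-minus-one controls address the likely staining artefacts.

Fourteen days in methylcellulose is long enough for erythroid and myeloid colonies to develop. Cord blood cells are developmentally different and may form colonies more efficiently, but they remain a useful reference and show that the assay works. The sorted population will be mixed, and colonies cannot demonstrate engraftment, yet the proposal claims neither uniformity nor stem cell function.

I am fairly confident that this part of the proposal is sound, and I would go ahead as planned. The remaining risk is mainly a poor yield from one line, which the repeated differentiations would reveal without misleading you.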